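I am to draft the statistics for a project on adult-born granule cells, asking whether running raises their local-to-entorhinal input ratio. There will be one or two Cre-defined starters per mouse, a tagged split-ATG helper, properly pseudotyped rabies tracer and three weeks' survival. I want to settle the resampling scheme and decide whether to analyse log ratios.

Before choosing statistics, I notice that the numerator presumes a perfectly tight switch. A modification that only reduces activity leaves a floor under the measurement. It is like the plant receptor rebuilt to sense a new compound, which still reacts weakly to plenty of its original hormone, probably because some affinity survives.

Our helper probably leaks TVA receptor without Cre, letting tracer into untagged neighbours despite the split ATG and pseudotyping. That floor can be as large as a starter's local count, while distant regions have none. All ratios would be inflated, and a mere drop in entorhinal labelling could produce an exaggerated shift.

So I will request several no-Cre mice per housing condition, matching batches, doses, coordinates, sampling and the three weeks. Their mean comes off local counts only. Corrected counts can be zero or negative, which rules out logs. I will bootstrap animals, controls included, and keep brains that do not exceed background. Lastly, I will subtract each condition's highest control count, and report a running effect only if it survives.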